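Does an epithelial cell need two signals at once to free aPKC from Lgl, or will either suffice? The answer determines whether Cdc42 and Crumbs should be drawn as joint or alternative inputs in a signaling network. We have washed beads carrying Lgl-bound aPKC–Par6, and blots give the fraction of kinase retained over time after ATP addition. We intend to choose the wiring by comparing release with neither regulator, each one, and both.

Consider how a curve arises. Suppose a fraction e of releasable complexes has an empty pocket and reacts with ATP at a fast rate a. The remainder must first lose ADP, giving a slow, regulator-dependent rate k. With an unreleased plateau P,

F(t) = P + (1 − P)[e·exp(−at) + (1 − e)exp(−kt)].

The initial rate is therefore (1 − P)[ea + (1 − e)k]. Washed complexes behave as though e is roughly 0.8, so ea dominates all four conditions and neither input seems necessary.

We must drive e toward zero. Preload with 10 µM ADP and 10 mM MgCl2, trying 10–15 minutes. At 16 °C, add the regulators and immediately 100 µM ATP, then sample over 15 minutes. The curve reduces to F(t) = P + (1 − P)exp(−kt), with initial rate k(1 − P). Subtract the ATP-only rate from each condition. A joint effect well above the summed single effects supports cooperation.

Because e is inferred, confirm that loading abolishes the ATP-only burst, and add more ADP if it does not.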